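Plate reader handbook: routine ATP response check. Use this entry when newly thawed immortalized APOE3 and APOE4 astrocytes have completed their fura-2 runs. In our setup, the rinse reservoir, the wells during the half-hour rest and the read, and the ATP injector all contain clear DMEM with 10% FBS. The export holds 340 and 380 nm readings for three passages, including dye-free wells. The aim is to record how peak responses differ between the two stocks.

Analyze the plates as they are, using the standard peak calculation.

1. Accept the recording conditions. APOE3 peaks can rise to match APOE4 peaks when serum or its lipoproteins are removed for a few minutes, but these wells have complete serum from rinse through injection.
2. Subtract the dye-free readings at each wavelength, because cells and medium contribute fluorescence.
3. Calculate F340/F380 and subtract baseline from peak, since resting levels may differ.
4. Compare the stocks using passage means, because wells from one passage are not independent replicates.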